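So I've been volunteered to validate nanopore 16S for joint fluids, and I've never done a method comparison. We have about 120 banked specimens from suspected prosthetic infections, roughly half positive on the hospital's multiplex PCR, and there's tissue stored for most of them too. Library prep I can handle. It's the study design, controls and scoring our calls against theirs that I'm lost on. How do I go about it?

Run it as a blinded agreement study, since the PCR is imperfect and 16S can find organisms outside its panel.

1. Agree acceptance criteria with your quality lead first, using CLSI EP12 and STARD as guides. Obtain culture results, antibiotic history and an independent infection classification, such as EBJIS.

2. Set calling thresholds on spiked fluids and about 20 specimens, then lock the pipeline. Require a minimum read count and a clear excess over blanks, especially for Cutibacterium and coagulase-negative staphylococci.

3. Randomise the remaining specimens across batches, each with an extraction blank, no-template control and dilute mock community. A low-level internal spike reveals inhibition.

4. Estimate detection limits by diluting a few relevant organisms in negative fluid, confirming 19 detections in 20 replicates. Repeat about ten specimens on different days.

5. Score by specimen and organism, at the panel's taxonomic resolution. Report positive and negative percent agreement with confidence intervals. With 50 positives, 90% agreement means roughly 79 to 96%. List off-panel organisms and failed tests separately, and exclude yeasts and resistance genes.

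6. Investigate disagreements using culture records and targeted PCR on fluid or tissue, including some concordant cases. Report this separately, leaving the original scores intact.

Check remaining volumes first, and reserve an aliquot of each for that follow-up.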